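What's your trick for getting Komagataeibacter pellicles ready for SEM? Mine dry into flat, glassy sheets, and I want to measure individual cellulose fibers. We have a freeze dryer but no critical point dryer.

Exchange the water for tert-butanol, then freeze dry. The glassy sheet forms when surface tension pulls the fibers together, and subliming tert-butanol avoids this with less crystal damage than freezing in water.

1. Remove cells in 0.1 M NaOH at 80 °C for one to two hours, then rinse to neutrality. Never let the pellicle dry.
2. Cut pieces about 5 mm across and ideally 1 mm thick. Young, thin pellicles work best.
3. Take them through 30, 50, 70, 90 and twice 100% ethanol, for 15 to 30 minutes each.
4. Make three 30-minute changes of tert-butanol at about 30 °C, since it solidifies near 25 °C.
5. Freeze in minimal solvent using liquid nitrogen and dry overnight without thawing. Check that your dryer can handle the solvent. The pieces should emerge white and opaque.
6. Tear them to expose the interior, mount on carbon tape and coat with 2 to 4 nm of platinum or iridium. Image at 2 to 5 kV, preferably by field emission SEM.

Measure at least 100 fibers across several pieces. Expect ribbons roughly 20 to 100 nm wide, with the coating adding up to twice its thickness.

If tert-butanol isn't allowed in your dryer, go from ethanol into HMDS and air dry in a fume hood, accepting somewhat more collapse.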